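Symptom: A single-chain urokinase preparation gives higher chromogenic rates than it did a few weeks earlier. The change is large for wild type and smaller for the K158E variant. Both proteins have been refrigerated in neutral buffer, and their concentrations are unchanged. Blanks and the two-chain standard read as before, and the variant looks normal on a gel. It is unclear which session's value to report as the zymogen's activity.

Prepare new stocks and keep both, including K158E, in PBS, pH 7.4, with 10 mM benzamidine from the end of dialysis. Just before each session, exchange one aliquot into inhibitor-free buffer by size exclusion, doing any concentrating beforehand. Measure immediately and throw away what remains.

The likely cause is cleavage after residue 158 by urokinase itself, which plasmin resistance does not rule out. Conversion too slight to show on a gel can outweigh the zymogen's signal. Averaging sessions retains that bias, and the column cannot rescue old stock because full-length two-chain enzyme elutes with the precursor.

Report the fresh protein's value, or an upper limit if it cannot be distinguished from the blank. Run reducing and nonreducing gels each time, treating reduced bands near 36 and 24 kDa as activation.

Support for the mutant's self-cleavage is thin, and benzamidine may not protect for a full month. Chart activity relative to the standard against stock age, and retire any batch that rises beyond replicate scatter.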